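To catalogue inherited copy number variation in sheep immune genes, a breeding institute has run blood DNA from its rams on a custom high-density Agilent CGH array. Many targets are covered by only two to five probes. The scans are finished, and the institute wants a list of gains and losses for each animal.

Call permissively, then judge individual probe heights. Use ADM-2 threshold 6, with centralization and GC correction on and Fuzzy Zero off, keeping intervals of two or more probes whose absolute mean log2 ratio exceeds 0.3. Require a third of the probes, and two in three-probe calls, to reach +0.5 or −0.8.

Those cutoffs follow from diploidy. A ram gaining one copy has an expected ratio of log2(3/2) = +0.58, and one losing a copy has −1. Shallow hybridization artifacts seldom get near either. However, ADM-2 scores roughly |mean| × √(probe count) / noise, so an artifact half as high and sixteen times as long as a real variant scores double. Raising the threshold removes short real variants first.

Inspect all profiles with a second reader, including uncalled targets, and confirm reportable variants by qPCR. The cutoffs rest on limited human data, so check them against small known sheep variants and refuted calls, relaxing them if true ratios are compressed. They do not suit mosaic animals.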